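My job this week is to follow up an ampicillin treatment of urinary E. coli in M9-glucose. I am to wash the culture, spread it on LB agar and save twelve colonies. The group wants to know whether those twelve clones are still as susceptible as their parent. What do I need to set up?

Restreaking each colony and measuring its minimum inhibitory concentration beside the parent is the obvious move, and it is right here. I would distrust the plates if I needed a surviving fraction, because LB agar can miss most ampicillin survivors from M9-glucose. But my question concerns only the clones I pick, and their susceptibility does not depend on how many others grew.

I will purify all twelve, test them and the parent in twofold ampicillin dilutions with matched inocula, and report the result for each clone.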